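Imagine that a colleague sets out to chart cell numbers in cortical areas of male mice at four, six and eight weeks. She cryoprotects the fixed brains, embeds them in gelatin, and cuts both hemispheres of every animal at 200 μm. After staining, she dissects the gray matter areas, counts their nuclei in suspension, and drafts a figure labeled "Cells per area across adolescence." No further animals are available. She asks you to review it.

The figure would present possibly low counts as complete cell numbers. In young male mouse cortex handled this way, the areas together give some quarter to a third fewer cells than the opposite cortex counted whole. She would need an unsectioned hemisphere from each mouse, matched in outline and white matter, to judge whether any correction was warranted, and she has none. A borrowed multiplier could inflate her gray matter values. She should plot the uncorrected counts at every age and state in the legend that they may be underestimates.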